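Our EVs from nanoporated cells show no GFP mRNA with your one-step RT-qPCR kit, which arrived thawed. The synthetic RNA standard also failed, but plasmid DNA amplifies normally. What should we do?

The reverse transcriptase was most likely inactivated in transit. The hot-start polymerase is more heat tolerant, which explains why plasmid still amplifies. Stop using the kit and request a replacement, giving the order and lot numbers, arrival condition and control results. This run says nothing about your EV loading, so keep those samples at −80°C.

While you wait, one plate can separate the possibilities:

- To test the enzyme, make cDNA from the standard with a separate, working reverse transcriptase and add it to the suspect mix. Amplification places the fault in the kit's RT step.
- To check for a degraded standard, especially if it shared the shipment, run trusted RNA from GFP-expressing cells with a no-RT control. If that gives RT-dependent signal, replace the standard and use fresh RNase-free water.
- To exclude a setup error, confirm that any separate RT mix was added and that the program begins with the specified RT hold, typically around 50°C for 10 to 15 minutes.

If you're pressed for time, two-step RT-qPCR with a working enzyme will do. Once the standard gives 90 to 110% efficiency, retest the EV RNA with DNase treatment, a no-RT control and an RNA spike to detect inhibition. Plasmid carried over from nanoporation can otherwise pass for GFP mRNA.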